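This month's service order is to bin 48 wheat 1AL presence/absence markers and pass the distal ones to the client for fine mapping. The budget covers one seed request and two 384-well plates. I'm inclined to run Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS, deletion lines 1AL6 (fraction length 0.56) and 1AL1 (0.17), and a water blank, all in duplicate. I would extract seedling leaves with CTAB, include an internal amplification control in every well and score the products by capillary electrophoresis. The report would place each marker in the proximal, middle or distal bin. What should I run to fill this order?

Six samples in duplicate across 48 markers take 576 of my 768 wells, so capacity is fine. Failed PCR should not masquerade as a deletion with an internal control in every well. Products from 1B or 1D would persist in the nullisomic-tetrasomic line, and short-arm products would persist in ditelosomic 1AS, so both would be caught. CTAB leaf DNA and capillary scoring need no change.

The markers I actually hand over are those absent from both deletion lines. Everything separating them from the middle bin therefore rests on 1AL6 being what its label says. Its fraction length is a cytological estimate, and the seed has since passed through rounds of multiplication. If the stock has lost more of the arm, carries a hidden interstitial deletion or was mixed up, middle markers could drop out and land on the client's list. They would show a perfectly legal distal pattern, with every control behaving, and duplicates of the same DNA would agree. The markers I hold back need the same scrutiny. Would I notice if only part of the supposedly deleted segment survived somewhere in that stock? Some distal markers would amplify and be called middle, while the rest would still fill a believable distal bin. Nothing in the stock's description predicts this, and it took actual genotyping to learn that 1AL6 behaves this way. It keeps some markers that are missing from 1AL3, although 1AL3 breaks farther out, at 0.61. The mechanism is unconfirmed, and I cannot assume every seed lot is alike.

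An independent deletion tests for both extra loss and retention, so I will include 1AL3 in the seed request and check that the losses nest. Seven samples in duplicate fit in 672 wells. My reported boundaries will be 0.17 and 0.61, with 1AL6 serving only as supporting evidence. Markers confirmed on 1AL and absent from both 1AL1 and 1AL3 will go to the client as distal, whether or not 1AL6 amplifies them.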